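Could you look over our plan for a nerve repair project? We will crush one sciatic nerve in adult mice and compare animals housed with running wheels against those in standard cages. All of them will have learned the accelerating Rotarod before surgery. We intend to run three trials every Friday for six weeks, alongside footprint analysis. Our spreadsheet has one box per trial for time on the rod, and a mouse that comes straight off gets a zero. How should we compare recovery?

Add a box before the time that says whether the mouse tried. A mouse that hops off and one whose leg gives way currently get the same score. This matters especially here, because wheel access could change willingness as well as ability.

Even equal refusal is costly. If a quarter of each group refuses regardless of ability, scoring them zero erases a quarter of the true difference and usually widens the scatter. Discarding all zeros would flatter recovery by losing the worst-affected mice.

Settle the following before surgery.

1. Write down that an attempt means gripping with the forepaws and working to stay on. Sciatic injury leaves the forelimbs intact, so this is a fair demand. It would not suit a forelimb injury.
2. Use a tester who does not know the housing. Film every placement, and mark grip and effort first.
3. When a mouse tries, enter its time. If it tries but cannot hold itself up, enter inability and 0 s.
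4. When it jumps, never grips or simply lets go, allow a rest and up to two more placements. Look for pain or illness and test its grip on a cage lid. If it still makes no attempt, enter refusal and no time.
5. Keep columns for grip, hindlimb stepping, outcome, retries, time, weight and that week's footprint measure.
6. Compare Friday averages of attempted trials, inability included. A Friday with no attempts is missing.
7. Tabulate refusals by housing and week. Rerun the comparison with them set to zero, since impaired mice may refuse more, and report whether the answer holds.

The grip rule rests on reasoning, without validation, so have another blinded person code the films. Revisit zeros from mice that walk well, and check weight if times decline late. I cannot tell you how often your mice will refuse. Measure that in a pilot, size the groups accordingly, and keep footprints primary unless participation is good.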